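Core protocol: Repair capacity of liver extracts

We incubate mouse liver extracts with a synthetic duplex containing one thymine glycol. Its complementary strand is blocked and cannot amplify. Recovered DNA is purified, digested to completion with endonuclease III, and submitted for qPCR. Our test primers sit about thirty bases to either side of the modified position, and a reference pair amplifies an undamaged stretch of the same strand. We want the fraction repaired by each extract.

1. **Keep the flanking primers and run ordinary qPCR.** Endonuclease III has cut the strands that still carried thymine glycol, leaving no continuous template between the primer sites. Read-through is a concern when the lesion remains in an intact strand. That case calls for non-proofreading Taq and a primer ending one base past the lesion, but here the digest already supplies the discrimination.
2. **Carry two controls through the digest.** Undamaged duplex defines full signal, and damaged duplex that never met extract defines background.
3. **Check both primer pairs with a dilution series.** The calculation assumes that product nearly doubles each cycle.
4. **Normalize for recovery.** Subtract reference Ct from test Ct in each sample, then subtract the corresponding difference for the undamaged control. This gives ΔΔCt, and the intact fraction is f = 2^(−ΔΔCt).
5. **Report (f − b)/(1 − b).** Here b is the damaged control's f, so residual signal is not credited to the extract. Known mixtures of the two controls will show how little repair you can resolve.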